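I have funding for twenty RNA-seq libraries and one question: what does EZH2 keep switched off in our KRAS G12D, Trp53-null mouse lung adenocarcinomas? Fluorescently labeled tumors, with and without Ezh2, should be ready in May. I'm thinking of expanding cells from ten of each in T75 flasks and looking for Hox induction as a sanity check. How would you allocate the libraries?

Put ten into tumoroids and ten into freshly sorted tumor cells, five per genotype in each. Flasks would mislead you: in this model, Hox genes rise after Ezh2 deletion in monolayers but remain silent in tumoroids and tumors. Make Foxp2 your sanity check, as it rises in all three.

In May, divide each sort between immediate RNA extraction and 10–14 days of Matrigel culture. Test null against wild type within each arm, and follow up the few genes significantly increased in both.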